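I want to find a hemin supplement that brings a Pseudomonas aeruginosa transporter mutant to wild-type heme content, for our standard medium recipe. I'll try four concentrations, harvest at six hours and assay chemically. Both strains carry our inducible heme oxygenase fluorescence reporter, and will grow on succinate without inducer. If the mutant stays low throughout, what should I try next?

Look first at what all those cultures contain: a measuring device that spends the resource you're supplying. Even slight interference can count when a system is already compromised. Chilled plants in bright light can apparently be inhibited by frequent measuring flashes that add hardly any light, possibly because cold slows their recovery.

Your equivalent is oxygenase made without inducer. Perhaps through that leak, a transporter mutant can look deficient when it otherwise exceeds wild type. Not every mutant does, but you might be supplementing needlessly.

Your uninduced strains aren't sensor-free, so before raising the dose, repeat the series with plasmid-free or empty-vector versions of both, beside the current pair. Match harvest times and normalize chemical heme to biomass. Change the recipe only if the mutant lacking the sensor has a deficit to correct.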